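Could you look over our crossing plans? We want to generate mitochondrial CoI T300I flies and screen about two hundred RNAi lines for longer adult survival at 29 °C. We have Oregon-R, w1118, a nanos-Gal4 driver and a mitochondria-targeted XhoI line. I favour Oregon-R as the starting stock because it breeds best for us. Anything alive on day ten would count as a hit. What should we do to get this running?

Choose the starting females by mitochondrial sequence, or nearly every cross could look like a hit. T300I kills within five days at 29 °C when CoIII has leucine at position 109. Proline there rescues it, and proline is what most stocks carry, including the w1118 tested. Good breeding tells you nothing, since either residue is harmless alone.

1. Sequence the whole mtDNA coding region from your own cultures and align it with the original mutant or its parent. Include nanos-Gal4, as the original donor was a germline driver stock.
2. Take the closest match with homoplasmic leucine 109. If none qualifies, obtain the original maternal lineage.
3. If your driver qualifies, mate its females to XhoI males. Otherwise, bring both transgenes into the donor lineage through males. Always introduce RNAi constructs through fathers too, because mothers determine the mtDNA.
4. Check that recovered lines are homoplasmic for both T300I and leucine 109.
5. Retain the donor or a silent mutant as your control, and give all lines one nuclear background by backcrossing.
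6. Test a few vials at 29 °C before ordering the library. Survival beyond five days should send you to CoIII first. A proline line is a useful suppressed comparison, but you would have to remake the screening line.

If some other rescue tracks the mothers despite backcrossing, combine the sensitive and suppressing genomes by cytoplasmic transfer. Force recombination with a germline enzyme that cuts them at different positions, allowing thousands of females because roughly 1–10% may give recombinants. Look for the interval shared by rescued lines that retain T300I, and refine it with an enzyme cutting nearer. Selectively cut any remaining wild-type genomes to rule them out. Finally, recreate T300I in a natural carrier of the candidate.

Proline rescue holds across several nuclear backgrounds, but that does not exclude nuclear modifiers in your screen.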